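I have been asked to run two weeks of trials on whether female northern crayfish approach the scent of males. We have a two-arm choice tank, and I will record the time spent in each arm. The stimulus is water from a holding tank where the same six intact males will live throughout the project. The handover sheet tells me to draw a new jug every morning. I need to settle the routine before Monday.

Preparing cue daily is customary, and its flaw with injury cue is that every morning costs another animal and changes the donor. There I would pool wound rinse from three donors, freeze daily portions and dilute after thawing, checking against water because laboratories disagree about freezing. But my males stay alive and unhurt, and the same six supply every jug. Daily collection kills nothing and never swaps donors. Nor can I assume that social odors keep as wound rinse does. I will draw fresh water each morning, as instructed.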